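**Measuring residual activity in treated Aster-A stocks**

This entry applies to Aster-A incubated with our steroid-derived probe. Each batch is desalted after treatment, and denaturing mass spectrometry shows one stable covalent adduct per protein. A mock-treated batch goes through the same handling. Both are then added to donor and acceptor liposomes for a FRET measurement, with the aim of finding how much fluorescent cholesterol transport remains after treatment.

Compare initial rates in the usual way. These can mislead after preincubation with excess reversible steroid, which probably escapes into liposomes and lets transfer accelerate after a delay. Here the probe is permanently attached and the excess has been removed, so membranes cannot draw it away.

1. Measure both protein concentrations after desalting, because unequal recovery would distort the comparison.
2. Record the liposome baseline, then add either protein to 125 nM. Include buffer-only additions to measure background change.
3. Read every ten seconds for ten minutes, so that you capture both the early slope and the overall shape.
4. Divide each trace by its baseline to correct for differences between wells.
5. Fit the early linear region and subtract the buffer-only slope, which isolates the protein-dependent rate v.
6. Report residual activity as v(treated)/v(mock), because the mock accounts for activity lost through handling. Inhibition is one minus this ratio.

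No preliminary incubation of probe with liposomes is needed.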